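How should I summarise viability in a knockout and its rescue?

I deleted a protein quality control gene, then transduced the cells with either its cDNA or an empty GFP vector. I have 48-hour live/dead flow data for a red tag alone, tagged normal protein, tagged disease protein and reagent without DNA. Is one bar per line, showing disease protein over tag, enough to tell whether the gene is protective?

Best answer: Check the tag first. A knockout already making GFP may die from expressing even a normally harmless protein. Dividing by that control cancels real damage, concealing both the sensitivity and its rescue.

Within each line, divide every construct's viable fraction, including both controls, by the reagent-only fraction. Use your proposed bars only if the tag scores about one in all lines. Otherwise, plot the reagent-normalised values with the controls alongside. If restoring the gene removes control toxicity, it probably protects against expression stress in general.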